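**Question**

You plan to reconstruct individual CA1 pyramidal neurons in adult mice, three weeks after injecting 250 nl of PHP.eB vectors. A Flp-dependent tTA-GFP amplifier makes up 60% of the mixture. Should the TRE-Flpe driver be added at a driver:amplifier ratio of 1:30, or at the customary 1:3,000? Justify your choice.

**Model answer**

Toxicity from tTA and Flpe is chiefly a concern for longer experiments than this standard three-week one. The choice turns on whether a customary test strength suits the target, since weak responders can register as negative. An antibody that recognises a receptor variant on donor immune cells, for example, barely stains engineered cells carrying that variant, probably because they display less.

Such an error requires a target less responsive than the one behind the custom. Purkinje cells are one: they probably start the feedback loop less readily, and need about 1:30. But these neurons are in CA1, exactly where 1:10,000–1:1,000 works.

Choose 1:3,000, which should label several per cent of infected cells, whereas 1:30 would crowd the arbors together. With equal titres, mix 3 µl of amplifier, 1 µl of thousandfold-diluted driver and 1 µl of diluent, and inject as planned.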